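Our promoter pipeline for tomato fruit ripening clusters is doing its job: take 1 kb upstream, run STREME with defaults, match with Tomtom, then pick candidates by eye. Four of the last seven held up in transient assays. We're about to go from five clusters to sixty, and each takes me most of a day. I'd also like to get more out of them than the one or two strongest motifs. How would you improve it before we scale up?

Four out of seven is a good return, so keep the core and automate it, especially the picking by eye.

- Script the run with Snakemake or a simple loop, producing one ranked table across all clusters.
- Alongside the default shuffled background, use promoters of fruit-expressed genes outside the cluster, matched for GC and length. This suppresses generic promoter motifs and lets weaker, specific ones surface. Both backgrounds can hide A/T-rich sites, so for clusters unusually A/T rich for tomato, add a run against all promoters and check its extra hits against dinucleotide-preserving shuffles.
- Switch to XSTREME with JASPAR plants. It combines STREME and MEME with known-motif enrichment and groups redundant hits. Try the proximal 300 to 500 bp as well.
- Merge similar motifs across runs and clusters, then use SEA to test each against all sixty, correcting for multiple testing. A motif too weak to discover in one cluster often turns up this way.
- Rank by enrichment, fraction of genes carrying the motif, positional bias, conservation in potato and pepper, and co-expression of a matching transcription factor. Overlap with public fruit accessibility data, such as fruitENCODE, is also useful.

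Before scaling, rerun your five clusters and check that the four validated candidates still rank highly. Run some random gene sets too, to see what noise scores. Then inspect only the top few per cluster, pooling clusters under about 30 genes with similar ones.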